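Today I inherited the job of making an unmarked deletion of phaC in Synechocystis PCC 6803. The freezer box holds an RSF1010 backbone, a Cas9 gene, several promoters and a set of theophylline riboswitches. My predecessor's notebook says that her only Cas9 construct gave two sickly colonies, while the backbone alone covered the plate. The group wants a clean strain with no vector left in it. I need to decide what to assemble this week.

The usual response would be to turn Cas9 down as far as possible, but that can leave too little after induction to edit about twenty chromosome copies. PconII designs tend to edit poorly, and riboswitch C manages to be both feeble and leaky. What I need is a strong promoter held shut by a tight switch.

I will therefore join Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that order. I will keep the whole leader, because its contribution has not been separated from the promoter's. No LacI or IPTG is required. Next come the phaC guide and a donor with arms of about 350 bp. Since RSF1010 lingers without selection, I will also add PnrsB driving MazF, with an LVA tag to limit premature toxicity. The chromosome provides the nickel regulators.

I will select without theophylline, alongside a control that expresses no Cas9. Then I will suspend three fresh colonies separately to an OD730 of 0.2 and plate fivefold dilutions with and without 0.25 mM theophylline. A higher dose is likely just to cost me survivors. After 10–14 days, I will test green, unbleached colonies for loss of the wild-type allele and restreak mixed ones on inducer.

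This design rests on few loci, so my own plates must show plentiful transformants, heavy killing on induction and edited survivors. I will rank any variants by the fraction surviving multiplied by the fraction of survivors edited. Scarce transformants would suggest leak, while little killing would suggest weak cutting or escape mutations. I would redesign the guide first. If it cannot move, I can try LVA-tagged Cas9 for an overly strong guide or, for a weak one, riboswitch E* with Ptrc weakened by the BBa_J23104 −10 box.

Finally, I will plate edited clones on nickel without antibiotic and check several for plasmid loss, expecting roughly a quarter to three quarters to be cured.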